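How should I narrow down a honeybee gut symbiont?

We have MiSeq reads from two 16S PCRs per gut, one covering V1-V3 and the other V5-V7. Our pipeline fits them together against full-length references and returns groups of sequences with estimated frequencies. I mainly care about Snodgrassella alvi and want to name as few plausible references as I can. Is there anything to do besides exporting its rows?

Yes. Run the entire community twice more, once per region, without changing any other settings.

You might expect a second region only to eliminate candidates, but the model has to account for read numbers. When one primer pair favors Snodgrassella, references predicted to amplify only with that pair can absorb the excess. Read errors attract nearly identical references as well. Despite an average gain from combining, perhaps a third or more of species may do better in their best single region. That estimate rests on little evidence, so test your own case.

For each output, gather all S. alvi groups, including small ones, because divergent gene copies can scatter one organism across several. Give each member an equal part of its group's frequency, then divide by the species total to obtain p. The ambiguity is exp(−Σ p ln p).

Publish the three scores and treat the lowest-scoring list as tentative. Narrower need not mean correct, so look for support in both libraries and, ideally, in a cultured isolate's full-length Sanger sequence.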